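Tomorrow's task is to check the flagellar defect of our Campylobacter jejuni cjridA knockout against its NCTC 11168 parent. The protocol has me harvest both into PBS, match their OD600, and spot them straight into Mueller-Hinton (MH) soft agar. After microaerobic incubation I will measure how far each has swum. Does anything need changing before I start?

I should keep the PBS and follow the protocol. The suspension medium matters when this mutant is scored by settling. Its reduced autoagglutination shows reproducibly at 24 hours in MH broth with 0.002% Tween-20, while PBS is suspected, on anecdotal grounds, of hiding it. Here PBS only carries the cells to the plate, and I am measuring swimming distance. The agar is also right, since the motility defect shows on MH but disappears on Brucella and brain heart infusion agar. I'll inoculate as planned and compare the swim zones.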